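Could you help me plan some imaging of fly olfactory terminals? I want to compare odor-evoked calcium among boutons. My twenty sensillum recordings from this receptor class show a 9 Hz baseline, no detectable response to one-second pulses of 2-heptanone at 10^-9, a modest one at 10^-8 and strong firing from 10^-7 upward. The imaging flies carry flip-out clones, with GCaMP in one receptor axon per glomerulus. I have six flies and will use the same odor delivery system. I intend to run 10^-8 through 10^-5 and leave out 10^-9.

Build the series around the concentrations that clearly drive spikes, as you propose. Leaving out 10^-9 is reasonable.

An electrode null can be a poor guide to imaging when dozens of labeled axons contribute to one glomerular signal. Their small responses add together on every trial, and detectability grows as d′ = Δr√N/σ, where Δr is the rate increase, N the number of labeled axons and σ the trial-to-trial standard deviation. Your clones label one axon, so N is 1. Its unlabeled neighbors contribute no GCaMP signal.

With Poisson firing at 9 Hz over one second, σ is √(9/1), or 3 Hz. An unnoticed increase of 1 Hz would give a d′ of about 0.3 before optical noise. Six imaged axons offer no sampling advantage over twenty recorded cells, and such a faint response would be useless for comparing boutons.

Here is the plan.

1. Take a structural stack in each fly to confirm the clone and locate its boutons.
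2. Present 10^-6 to check that the preparation responds, using the lowest laser power that gives clear images.
3. Interleave solvent with your four dilutions, repeating each several times and allowing fluorescence to return to baseline between pulses.
4. Correct for motion, outline each bouton, subtract background and calculate ΔF/F against the period before the odor.
5. Average repeats, then check that responses exceed solvent and rise with concentration. Expect 10^-8 to be marginal, and watch for indicator saturation at the top.
6. Repeat the opening stimulus at the end to check for rundown.
7. Compare boutons within each axon at doses that give clear, unsaturated signals, treating the fly as the independent replicate.

Report any differences as differences in terminal calcium, which local inhibition and calcium handling also shape. Your spike curve remains the reference for these neurons' sensitivity.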